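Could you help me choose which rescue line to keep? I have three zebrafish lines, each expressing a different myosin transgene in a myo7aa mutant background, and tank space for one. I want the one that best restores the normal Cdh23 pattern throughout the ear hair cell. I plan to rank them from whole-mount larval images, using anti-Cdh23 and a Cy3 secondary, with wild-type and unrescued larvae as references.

Your ranking needs a stain that separates your two references. The Cy3 secondary will show Cdh23 in the bundles of both and the cell bodies of neither. Wild type has a cell-body pool below that stain's detection limit, and staining of this pool is drastically reduced in mutants. A line that fails to restore it could therefore pass as normal.

Use the primary at 1:500 and a biotinylated secondary at 1:250, each overnight at 4°C. Premix Vectastain Elite A and B, each 1:100 in block, for 20 minutes, and apply this avidin-biotin-peroxidase complex for 25 minutes. Wash after each incubation. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer, treating all five groups identically.

Confirm that cell bodies stain in wild type and are much fainter in unrescued mutants. Then score each line's bundles and cell bodies separately. Don't calculate a percentage of protein restored, because amplified brightness cannot be read that way. Keep the line that most resembles wild type in both compartments.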